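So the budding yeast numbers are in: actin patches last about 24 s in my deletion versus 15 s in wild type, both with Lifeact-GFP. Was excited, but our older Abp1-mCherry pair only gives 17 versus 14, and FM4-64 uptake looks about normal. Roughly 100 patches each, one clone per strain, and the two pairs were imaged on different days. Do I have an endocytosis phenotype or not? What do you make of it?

You haven't shown one yet. My bet is a mild delay at most, exaggerated by Lifeact, which can interfere with actin disassembly at high expression and may affect your deletion more than wild type.

The other candidates are a clone difference, such as a second mutation, and imaging conditions, especially temperature. The similar wild-type values make a simple day effect less likely. With one clone and one session, 100 patches still amount to one replicate, so 17 versus 14 could be noise. Normal FM4-64 uptake argues against a strong block but easily misses a small delay.

First, image all four strains in one session, in log phase at a fixed temperature and one frame per second. Score them blind and check whether brighter Lifeact cells have longer lifetimes. If the pairs now agree, the sessions were responsible. Then test three independent clones per genotype over three days, comparing clone means. A large effect in every Lifeact clone but no Abp1 clone implicates the reporter.

For the deciding experiment, I'd use endogenously tagged Sla1-GFP with Abp1-mCherry, measuring both lifetimes and the fraction of patches moving inward at the cell equator. A reproducible defect that disappears when you restore the gene is a real phenotype. If patches are slower but internalise normally, call it altered patch dynamics, and use Mup1-pHluorin uptake after adding methionine to test whether cargo is affected.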